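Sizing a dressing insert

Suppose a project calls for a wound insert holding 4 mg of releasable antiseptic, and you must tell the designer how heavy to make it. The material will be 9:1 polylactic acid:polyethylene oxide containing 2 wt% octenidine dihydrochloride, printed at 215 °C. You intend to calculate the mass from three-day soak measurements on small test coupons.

1. Shake weighed coupons in 2 wt% Tween 20 surfactant at 37 °C for 72 hours. This printed blend yields nearly all its octenidine there and almost none in water, so water data would demand an absurdly heavy insert.
2. Soak matching coupons in a wound-relevant fluid, because culture media recover only around a tenth or less, and the link between Tween release and wound dose is uncertain.
3. Calculate insert mass as 4 mg / (0.02 × fraction released in Tween). Give the designer that mass, with the wound-fluid release stated beside it.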